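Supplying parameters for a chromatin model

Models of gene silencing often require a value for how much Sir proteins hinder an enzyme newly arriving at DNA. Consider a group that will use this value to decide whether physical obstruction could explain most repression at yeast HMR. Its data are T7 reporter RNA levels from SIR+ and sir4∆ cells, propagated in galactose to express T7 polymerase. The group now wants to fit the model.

Take the parameter from a short induction of raffinose-grown cells. The existing data describe long-term escape, because silent chromatin becomes permissive under sustained exposure to T7 polymerase. Using them could understate the initial barrier by well over tenfold and lead the group to dismiss obstruction wrongly.

To obtain suitable data, raise triplicate cultures in selective medium with 2% raffinose, with no earlier contact with galactose. Withdraw a sample at OD600 0.7, bring galactose to 2%, and withdraw more at 0.5, 1, 2, 4 and 8 hours while keeping density constant. Quantify random-primed cDNA alongside controls lacking polymerase, and verify that both strains contain similar amounts of the enzyme.

For each time, divide the control-normalized sir4∆ signal by its SIR+ counterpart. Fit the model with an early ratio, usually the two-hour value, after confirming that only sir4∆ has risen substantially. Treat the later decline separately.

This parameter combines blocked binding with any inhibition after binding, so it is not a binding constant. Nor does it apply to every promoter, since Gal4-driven transcription largely escapes silencing at HMR even early.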